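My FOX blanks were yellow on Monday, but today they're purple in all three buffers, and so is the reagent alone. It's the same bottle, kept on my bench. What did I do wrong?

Your reagent has most likely just oxidized on the bench. Air slowly turns ferrous iron into ferric, which gives the same purple as peroxide does. Since the reagent alone has changed, your buffers aren't the cause.

Discard it and make a fresh batch on the day of use, dissolving the ferrous ammonium sulfate directly in the acid, because it oxidizes quickly in plain water. You can keep the xylenol orange as a separate iron-free stock, cold and dark. Check that the new mix is yellow, run new standards and repeat anything you measured today.

If the fresh batch also turns purple, check that the acid went in, then try ultrapure water in new plasticware and a fresh iron salt, whose crystals should be pale blue-green.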